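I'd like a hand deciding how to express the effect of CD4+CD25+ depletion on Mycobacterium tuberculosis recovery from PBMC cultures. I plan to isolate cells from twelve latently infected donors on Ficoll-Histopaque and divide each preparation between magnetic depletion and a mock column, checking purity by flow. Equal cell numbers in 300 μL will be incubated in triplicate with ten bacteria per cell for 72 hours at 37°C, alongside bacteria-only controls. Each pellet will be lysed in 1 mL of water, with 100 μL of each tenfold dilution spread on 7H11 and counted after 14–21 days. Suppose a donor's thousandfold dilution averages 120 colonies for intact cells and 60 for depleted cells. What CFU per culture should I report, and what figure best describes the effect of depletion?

Over those 72 hours, a bacillus may be engulfed, remain outside or escape from a dying monocyte. Provided your spin pellets free bacteria too, all three end up in the count, so you are measuring total recoverable bacteria. Water then bursts the host cells while the bacillus tolerates it well. It may stay stuck to its neighbours, but clumping would have to differ twofold between matched preparations to explain your result, which is unlikely with thorough, identical mixing.

The bacillus also meets slightly more monocytes after depletion, because you restore the total cell number. Removing a few percent of PBMCs enriches the remainder by only a few percent, and your mock column covers handling, so this is unlikely to produce a twofold change.

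For intact cells, 120 colonies × 1,000 ÷ 0.1 mL × 1 mL of lysate gives 1.2 × 10^6 CFU per culture. Depleted cells give 6 × 10^5. The original 300 μL does not enter the calculation. Report a depleted-to-intact ratio of 0.5, meaning 50% lower recovery or a 0.30 log10 reduction. Across donors, average the paired log ratios and back-transform to a geometric mean ratio with its confidence interval. The bacteria-only controls provide context and should not be subtracted.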